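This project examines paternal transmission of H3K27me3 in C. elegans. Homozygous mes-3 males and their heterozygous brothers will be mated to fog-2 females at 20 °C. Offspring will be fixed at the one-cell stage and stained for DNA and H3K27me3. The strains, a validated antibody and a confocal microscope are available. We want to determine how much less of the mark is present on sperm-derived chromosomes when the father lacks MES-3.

Use the fog-2 females at 20 °C as proposed, and compare staining directly between the two kinds of father.

The choice of mother becomes a concern when the outcome is adult sterility caused by unmarked sperm. That outcome reportedly requires mes-3/+; fem-2(ts) mothers, and the conditions known to work are feminization at 24 °C and offspring rearing at 15 °C. Our embryos are fixed at the one-cell stage. We are measuring what the sperm delivered, which was determined in the father, so there is no later germline outcome to sensitize.

1. Isolate fog-2 females as L4 larvae so that they remain unmated.
2. Raise homozygous and heterozygous males together, match them for age, and mate each kind to separate groups of females.
3. Dissect, fix and stain embryos from both crosses in parallel. Include a slide without primary antibody to assess background.
4. Select embryos in which the two parental chromosome sets are still distinguishable. Before the pronuclei meet, the oocyte-derived one usually lies nearer the polar bodies. Match stages between groups.
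5. Acquire images with identical, nonsaturating settings, and code the files to hide the father's genotype.
6. Outline each chromosome set using the DNA channel. Subtract local background from its H3K27me3 signal, then divide the paternal value by the maternal value. Exclude embryos whose maternal chromosomes failed to stain, and record those exclusions.
7. Repeat with at least three independent sets of crosses. Calculate the mean ratio for each paternal genotype within each repeat, and report the difference with a confidence interval, treating the repeat as the unit of analysis.

A lower ratio with homozygous fathers will be read as reduced paternal delivery of H3K27me3. The report will give the parental genotypes and temperature, and its conclusion will concern chromatin in the one-cell embryo.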